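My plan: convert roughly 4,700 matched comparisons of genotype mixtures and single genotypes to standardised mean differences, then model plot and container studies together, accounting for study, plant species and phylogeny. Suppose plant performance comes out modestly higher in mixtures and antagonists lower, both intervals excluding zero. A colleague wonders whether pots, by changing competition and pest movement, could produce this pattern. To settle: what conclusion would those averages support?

The averages would support the conclusion that, across the experiments assembled, genotype mixtures give modestly better plant performance and have fewer or less successful antagonists than single genotypes. Including container studies does not undermine that conclusion.

Pots do restrict roots and alter how pests move, but each effect size compares a mixture with single genotypes grown in the same setting. Anything a pot does to both treatments alike, such as stunting growth or keeping insects out, drops out of the difference. To contribute to the pattern, pots would have to affect mixtures differently from single genotypes, for example by making complementary root use more valuable. That would still be a real effect of mixing, with a size that depends on the setting.

For pots to account for the whole pattern, the plot effects would have to be near zero or reversed for both outcomes, with container studies carrying enough weight to move both averages. Nothing here points to that, and confinement has no single expected direction. It can intensify competition, but it can also remove the room that roots need to partition soil and that mixtures need to slow pest spread. Smaller variation among pots could enlarge a standardised difference, but it would not change its sign.

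The model also deals with the main sources of dependence, since study, species and phylogeny terms keep many related comparisons from counting as independent evidence.

I will report both pooled effects with their intervals and heterogeneity, describing them as average benefits across plot and container experiments. They do not imply that every mixture wins, or that reduced antagonism causes the performance gain. If my colleague wants the expected size in the field specifically, adding setting as a moderator will give that estimate from the same data.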